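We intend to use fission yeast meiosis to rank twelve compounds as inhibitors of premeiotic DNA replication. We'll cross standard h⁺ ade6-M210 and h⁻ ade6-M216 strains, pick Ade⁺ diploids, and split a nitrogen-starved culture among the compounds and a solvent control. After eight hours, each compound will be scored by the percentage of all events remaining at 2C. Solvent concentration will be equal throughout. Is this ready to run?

Your score treats a cell that has not replicated as a cell that the treatment stopped. That holds only if the whole starting population would otherwise have gone ahead. Wherever a culture is chosen by a marker that doesn't guarantee responsiveness, it can contain members that look inhibited with no treatment at all, and these squeeze the range of the assay.

Adenine selection tells you that cells are diploid, but meiosis also needs both mating types expressed. Cultures made your way include cells expressing only one, and cells that mate, probably owing to continued switching at mat1. The first group should raise the 2C baseline in every flask, making weak inhibitors harder to see. Mated and clumped cells push events into the higher peaks, so even a complete inhibitor could look partial. Your solvent control won't fully correct for this if a compound also affects mating or clumping.

I would replace the strain before using up the compounds. Obtain prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch, with a different resistance marker linked to each mat1 allele. Cross them on malt extract agar and, a day later, select on yeast extract agar with both antibiotics. Grow a fresh double-resistant colony for the screen and gate out clumps. Include a mei3Δ diploid, built the same way, to show what full 2C arrest looks like on your scale.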